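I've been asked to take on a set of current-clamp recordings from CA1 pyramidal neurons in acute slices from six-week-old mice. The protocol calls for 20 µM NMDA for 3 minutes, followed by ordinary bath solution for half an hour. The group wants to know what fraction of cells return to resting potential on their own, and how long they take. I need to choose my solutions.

I know this dose leaves some neurons in such slices depolarized for good. If I were measuring synaptic depression, discarding them could bias my sample, and I would follow the pulse with the antagonist APV. Here, though, unaided recovery is the measurement. A cell that stays depolarized is a result and remains in my denominator, while APV would change the very process I'm timing. I'll interleave sham switches, use one cell per slice, and account for every recording, including any I lose. I'm going ahead with plain washout.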